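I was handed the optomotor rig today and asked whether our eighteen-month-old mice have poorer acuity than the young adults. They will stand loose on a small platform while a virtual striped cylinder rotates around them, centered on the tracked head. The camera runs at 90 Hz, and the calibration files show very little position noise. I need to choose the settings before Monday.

With tracking this clean, I am tempted to recenter instantly. But the mouse would see stripes suddenly swell, as though something were approaching. If it flinches, my cylinder follows and may frighten it again.

I will slow things on purpose by averaging 60 head positions for the center, leaving rotation and scored angles alone. That number is only an educated guess. Replays cannot flinch, so I will watch live mice, log both positions, and widen the average until the back-and-forth bouts stop. Both ages will then get that same setting.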